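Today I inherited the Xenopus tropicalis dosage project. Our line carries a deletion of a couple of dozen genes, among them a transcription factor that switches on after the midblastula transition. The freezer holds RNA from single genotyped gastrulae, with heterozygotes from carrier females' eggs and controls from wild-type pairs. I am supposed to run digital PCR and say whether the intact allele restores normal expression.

A quick answer from these tubes could announce full restoration where there is only some. Every heterozygote came from a deletion mother and no control did. Her eggs might raise the transcript even though it is made only after fertilisation, and precise counting won't remove that bias.

What I mainly need is carrier sperm. I'll split wild-type clutches between carrier and wild-type males, and fertilise carrier eggs with wild-type sperm in the same session. For each direction I'll take R, the heterozygotes' mean divided by the controls' mean, and convert it to recovery with 2R − 1. Bootstrapping embryos will give intervals on the ratios and on how far apart they lie. The carrier-sperm value is my answer, with the other reported beside it. Anything from the freezer stays provisional.

Could two-copy siblings from carrier mothers spare me the work? They would only if the egg effect multiplied expression equally in both genotypes, which I don't know. I'll also scan the deleted interval for maternal functions. The precedent is a narrow one in flies, so my own crosses must settle whether frogs show any shift.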